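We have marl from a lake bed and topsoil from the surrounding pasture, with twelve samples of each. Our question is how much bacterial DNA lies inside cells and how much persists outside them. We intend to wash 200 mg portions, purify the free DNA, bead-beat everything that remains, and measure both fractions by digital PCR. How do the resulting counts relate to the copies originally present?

Separate cells from particles before lysis, and let whole-cell spikes decide whether each material's solids go back in.

To see why, suppose washing releases cells holding D target copies and leaves A copies attached. A 500×g spin for 10 minutes removes solids, and spinning the supernatant at 10,000×g for 30 minutes collects the released cells.

Extracting that pellet with efficiency p yields pD. Including solids changes the efficiency to q and yields q(D + A). Solids therefore help only when

qA > (p − q)D.

The left side is the gain from attached cells. The right side is the loss among cells already collected, possibly through adsorption or shielding. That loss can dominate even at 200 mg. Start without solids for marl and with them for topsoil.

Findings differ among laboratories, so test the inequality. Spike replicates with about 10^7 each of distinguishable gram-positive and gram-negative cells, wait 15 minutes, and extract pellet, solids and both combined using identical buffers. For single-copy targets, percent recovery is 100 × copies/µL of eluate × elution volume ÷ copies added. Fresh spikes probably understate attachment, so compare native 16S yields too.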